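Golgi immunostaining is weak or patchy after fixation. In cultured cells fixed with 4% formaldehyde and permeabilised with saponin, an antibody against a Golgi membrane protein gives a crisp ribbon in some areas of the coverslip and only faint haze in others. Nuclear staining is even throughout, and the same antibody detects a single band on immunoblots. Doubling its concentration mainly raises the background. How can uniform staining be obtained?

The likeliest cause is uneven permeabilisation. Saponin acts reversibly, so antibody access falls wherever it is washed out, while small nuclear dyes enter regardless. Include freshly prepared 0.1% saponin in the block, both antibody solutions and the intervening washes. Fix for 15 minutes at room temperature, quench with 50 mM ammonium chloride for 10 minutes, then block for 30 minutes in PBS with saponin and 1% BSA. Return to the original antibody concentration.

The next possibility is local drying or poor antibody coverage, particularly if the faint areas follow the edges or form bubble shapes. Handle coverslips one at a time, and invert each onto a 50 µl drop on Parafilm in a humid chamber. If faint areas instead coincide with crowded cells, seed evenly and stain at 60 to 70% confluence.

To distinguish these, compare continuous saponin with 0.1% Triton X-100 for five minutes, co-staining for GM130 with an antibody from another species. Rescue by either detergent treatment points to permeabilisation, whereas both markers remaining faint in the same patches suggests coverage or drying. Crisp GM130 where the target is faint suggests a masked epitope, poor luminal access or variable expression.

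If patchiness persists, try methanol fixation for five minutes at −20°C, which needs no detergent and can expose epitopes that formaldehyde hides.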